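Nearly normal roots might persuade you that an Arabidopsis seedling has enough of the hormone auxin. Yet mildly deficient plants that pass on horizontal plates develop wandering roots and decaying tips on vertical ones, given three dark days and four light. Nobody knows why, but the pattern is general: undemanding conditions can conceal what harder ones reveal.

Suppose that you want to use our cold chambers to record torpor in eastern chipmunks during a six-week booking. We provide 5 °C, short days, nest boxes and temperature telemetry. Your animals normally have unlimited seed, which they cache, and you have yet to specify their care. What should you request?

Simply continuing routine care leaves out a natural challenge, which risks understating any response to it. A full cache could be your horizontal plate, yielding scant torpor from capable animals. The plants cannot tell us which challenge matters, but Syrian hamsters, which also hoard, suggest food.

In that species, shortage brings hibernation forward from about three months to one. Hamsters of 115–135 g spend three weeks in cold and short days, then receive 10 g, 5 g and subsequently 3 g daily. Those rations are not established for chipmunks. Request full cold acclimation followed by an approved pilot comparing free feeding with gradual restriction and emptied caches. Set weight-loss limits and daily checks with our veterinarian. If food matters similarly, restricted animals should enter torpor earlier, and you should confirm that they rewarm unaided.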